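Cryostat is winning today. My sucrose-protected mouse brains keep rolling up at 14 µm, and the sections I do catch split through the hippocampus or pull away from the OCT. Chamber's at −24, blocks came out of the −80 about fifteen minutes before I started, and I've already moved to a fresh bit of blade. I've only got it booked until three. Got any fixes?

Your blocks are probably still too cold, which would explain all three problems.

1. Set the chamber and specimen head to about −18 and leave all the blocks inside for 30 minutes.
2. Trim, then cut slowly and steadily. If sections still split, warm the face with a gloved thumb for two seconds. If they bunch up, go two degrees colder.
3. For curling, clean and realign the anti-roll plate, or lead the edge with a cold brush.
4. If the OCT still separates, suspect leftover sucrose. Smear fresh OCT into the gap and freeze it. Next time, blot the brains and sit them in OCT for 20 minutes before freezing.

Still fighting at two? Go to 20 µm, or 30 to 40 µm free-floating if your staining allows.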